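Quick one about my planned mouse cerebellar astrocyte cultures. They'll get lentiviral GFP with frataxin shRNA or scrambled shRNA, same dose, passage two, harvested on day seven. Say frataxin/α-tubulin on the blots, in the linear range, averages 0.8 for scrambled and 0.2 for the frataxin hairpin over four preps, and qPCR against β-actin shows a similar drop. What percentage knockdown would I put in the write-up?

I start with what the blot responds to, which is antibody bound at frataxin's position, divided by the tubulin signal. In the linear range, 0.2 over 0.8 means that a quarter of the control signal remains. So I need to ask whether anything besides silencing could produce that ratio.

Could lentiviral infection, GFP or hairpin expression itself shift frataxin? It could to some extent, but both arms get the same dose at the same passage and are harvested together, so those shared effects are already in the baseline. If the frataxin hairpin did nothing, I'd expect about 0.8 in both. To fake this result, the scrambled sequence would have to raise frataxin fourfold on its own, which is very unlikely. An untransduced culture would tell me whether the vector shifts the baseline, but I don't need one to state knockdown relative to scrambled.

Next I wonder about the denominator, since frataxin loss can stress cells and disturb the cytoskeleton. Tubulin would have to rise fourfold relative to other protein to explain the whole drop, whereas a more plausible shift of roughly 20% would move the estimate by only about five percentage points. The qPCR also shows a similar fall using a different molecule and a different reference, which argues against both a tubulin artefact and a large cross-reacting band hiding under frataxin.

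Finally, any untransduced cells would contribute normal frataxin, so the depletion within GFP-positive cells could be somewhat greater. That leaves the figure correct for the culture as harvested.

The calculation is (1 − 0.2/0.8) × 100, so I'd report 75% knockdown. I'd write that frataxin protein, normalised to α-tubulin, was reduced by about 75% relative to scrambled shRNA controls on day seven across four preparations, with a similar reduction in mRNA normalised to β-actin.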